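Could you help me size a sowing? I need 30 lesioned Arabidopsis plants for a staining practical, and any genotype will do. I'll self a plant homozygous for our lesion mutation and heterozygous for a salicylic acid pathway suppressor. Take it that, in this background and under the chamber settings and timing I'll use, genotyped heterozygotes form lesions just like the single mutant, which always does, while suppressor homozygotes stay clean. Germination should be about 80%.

A hasty calculation would call for 40 plants, since three quarters of 40 is 30, and would leave you short nearly half the time even if every seed came up. It needs a margin for chance, but the three quarters is right.

That fraction fails when one copy of a normally recessive suppressor is enough to prevent lesions, which cuts the yield to a quarter. Your genotyped heterozygotes form lesions like the single mutant in the very background and conditions you will use, and your suppressor homozygotes stay clean. The ordinary recessive ratio therefore applies, and you need no pilot family.

For about 97.5% confidence of reaching 30, choose N so that Np − 2√(Np(1−p)) is at least 30. With p = 0.75 and N = 48, you expect 36 lesioned plants, and subtracting the margin of six leaves exactly 30. At 80% germination, 48 plants require 60 seeds. Sow 60, induce them as planned, and pick the plants for your practical by eye.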